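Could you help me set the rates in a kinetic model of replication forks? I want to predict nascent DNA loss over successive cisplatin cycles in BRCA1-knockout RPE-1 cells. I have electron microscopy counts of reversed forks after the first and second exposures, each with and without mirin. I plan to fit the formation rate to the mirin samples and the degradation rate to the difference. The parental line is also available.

Hold off on that fit, because it could inflate both rates. Mirin also suppresses detectable gaps and may send forks that would have reprimed into reversal. After prior exposure, this could account for your whole difference. Redirection is unproven, but your counts establish only that reversal frequency is mirin-sensitive.

Constrain degradation with fibers at each exposure. Use 20 minutes of IdU followed by 60 minutes of CldU with cisplatin, and measure IdU in dual-labeled tracts. Expect the first exposure to shorten knockout tracts by around 30% unless mirin is present.

Constrain the change in formation with mirin-free microscopy of the parental line, where reversed forks survive. Proficient cells adapt less, so replicate generously and avoid transferring their effect size directly to the knockout.

Rescore your images for internal gaps, and confirm these by S1 shortening of fibers. Fewer gapped forks with mirin means it is doing more than protecting arms.

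If the second exposure brings intact tracts, more gaps and lower parental reversal, model reduced formation with a competing repriming branch, and test that branch by depleting PRIMPOL. Allow for short resection, which fibers miss. Keep extensive degradation only where mirin rescues both shortened tracts and reversal.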